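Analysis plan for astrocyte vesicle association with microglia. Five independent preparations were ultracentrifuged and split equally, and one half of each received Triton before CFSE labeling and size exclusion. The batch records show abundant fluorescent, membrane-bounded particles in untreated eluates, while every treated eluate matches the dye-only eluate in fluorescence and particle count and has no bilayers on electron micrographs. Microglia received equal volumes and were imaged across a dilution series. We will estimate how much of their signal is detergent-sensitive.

The treated halves will serve as ordinary negative controls. A detergent control becomes misleading when labeled particles remain in its eluate, whether as unlysed vesicles or as protein aggregates large enough to elute with them. Either can produce convincing puncta even when reagent blanks are dark. Our batch records show that the treated eluates hold no detectable labeled particles, so no further lysis work or purification is planned.

We will set one intensity threshold from the blank wells, exclude large autofluorescent debris, and measure fluorescent area per cell at a dose within the responsive range of the dilution series. For each preparation, the residual percentage will be 100 × (treated − dye-only) / (untreated − dye-only). The detergent-sensitive percentage will be 100 minus that value.

We will report the mean and its 95% confidence interval, with the five preparations as the independent units. A low residual will be read in the usual way, as support for a detergent-sensitive source consistent with the vesicles seen in the untreated eluates.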